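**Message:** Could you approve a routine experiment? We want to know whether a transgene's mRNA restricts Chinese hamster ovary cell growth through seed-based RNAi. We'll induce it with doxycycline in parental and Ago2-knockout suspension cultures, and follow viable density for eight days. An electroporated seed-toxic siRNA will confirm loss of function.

**Reply:** The design shuts one entrance and measures only what finally arrives. Wherever a side entrance exists, the main one looks unused. Bacteria lacking their receptor for the iron carrier transferrin can still grow on it, probably because another transporter scavenges released iron.

Here, the remaining Argonautes might keep growth restricted, leading you to abandon RNAi prematurely.

Add one set of controls first. In a human line, deleting Ago2 can stop a directly delivered siRNA without stopping expressed shRNAs, probably because its relatives substitute. Reports conflict, so in hamster cells this is a possibility to test. Induce two known seed-acting shRNAs and a scrambled control from comparable vectors for eight days in both genotypes. Your mRNA's persistence counts against RNAi only if the knockout disables both shRNAs.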